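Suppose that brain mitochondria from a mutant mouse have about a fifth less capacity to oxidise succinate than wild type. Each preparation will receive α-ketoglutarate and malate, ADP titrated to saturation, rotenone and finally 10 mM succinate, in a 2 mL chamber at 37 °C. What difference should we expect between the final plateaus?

A shortage of ADP might be feared to cap both rates, but the titration excludes that. More important is that the last reaction runs amid the products of earlier ones. A product that nothing clears can occupy a catalyst, until the rate reflects the obstruction as much as the catalyst itself. A nickel-based glucose electrode fades over repeated scans, possibly because oxidised sugar stays stuck to it, and needs a deliberate cleaning step.

Here the catalyst is complex II and the obstruction is probably oxaloacetate. Rotenone limits its formation from malate, but aspartate aminotransferase also sets its level: α-ketoglutarate favours making it, while glutamate consumes it. Expect both plateaus to be low, by roughly 40% or more in wild type, and the mutant could well look normal.

Rotenone therefore does not cancel the substrates added before it. Start instead with 10 mM glutamate and 2 mM malate, omitting α-ketoglutarate. Add 2 mM ADP and 10 mM pyruvate, then about 1.5 µM rotenone and 10 mM succinate. Compare the genotypes on that plateau, and study α-ketoglutarate in separate runs.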